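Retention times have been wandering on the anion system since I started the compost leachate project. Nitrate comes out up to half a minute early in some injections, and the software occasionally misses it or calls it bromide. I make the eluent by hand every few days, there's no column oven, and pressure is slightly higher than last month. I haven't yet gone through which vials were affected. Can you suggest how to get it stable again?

My best bet is that salty leachates are overloading the column, with humic fouling raising the pressure. Plot nitrate retention in run order, marking standards and eluent changes.

1. If only strong samples shift, dilute them tenfold or inject less.
2. If standards also creep earlier, replace the guard and clean the column as its manual directs. Filter leachates at 0.2 µm and remove humics with a PVP or reversed-phase cartridge.
3. If shifts follow eluent changes, prepare it by weight from one stock and protect it from CO2.
4. If they follow the time of day, insulate the column from draughts.

Run a standard every ten injections, and recheck earlier bromide and missing nitrate results, spiking with nitrate if unsure. Widening the retention window would invite more misidentification.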